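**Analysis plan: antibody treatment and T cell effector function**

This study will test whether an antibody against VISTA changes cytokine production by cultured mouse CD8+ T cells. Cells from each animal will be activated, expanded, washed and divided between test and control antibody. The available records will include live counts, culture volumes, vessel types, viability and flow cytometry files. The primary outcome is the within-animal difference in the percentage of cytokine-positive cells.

**Rationale.** A direct comparison assumes that the target is present during treatment. Although activated cells can sustain surface VISTA, reseeding below roughly 3 × 10⁶/mL removes it within 24 hours, while denser cultures remain positive for 72 hours or more. Standard expansion conditions could thus yield a false negative that is wrongly ascribed to activation.

**1. Working density.** Support for the threshold is limited to one laboratory. We will therefore first seed the assay vessel at 0.5, 1, 2, 3 and 5 × 10⁶/mL and stain before reseeding, one day later and at the endpoint. The lowest density preserving VISTA and viability will be adopted, and staining acceptance criteria will be fixed then.

**2. Principal culture requirement.** Every reseeding must meet that density, provisionally 3 × 10⁶ live cells/mL. Volume must not exceed the live count divided by the working density. Both arms will be matched and kept dense through treatment. Any required dilution will immediately precede a shortened assay.

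**3. Format and feeding.** The default will be 6 × 10⁵ cells in 200 µL in flat-bottomed 96-well plates. Larger formats must also provide about 2 × 10⁶ cells/cm², computed as concentration times volume over growth area. Medium color and viability will guide partial exchanges at fixed volume. These handling choices are extrapolations and will be checked during calibration.

**4. Target verification.** Untreated companion wells will be stained at the beginning and end of treatment against knockout or isotype controls. Treated wells are unsuitable because the test antibody may obstruct detection. Eligibility will be decided before cytokine data are viewed.

**5. Estimation and interpretation.** Eligible preparations will contribute to a mean paired difference with a 95% confidence interval, with the animal as the unit. Preparations lacking VISTA will be listed with their seeding histories, classed as uninformative and repeated. They will not count as evidence that the antibody is inactive.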